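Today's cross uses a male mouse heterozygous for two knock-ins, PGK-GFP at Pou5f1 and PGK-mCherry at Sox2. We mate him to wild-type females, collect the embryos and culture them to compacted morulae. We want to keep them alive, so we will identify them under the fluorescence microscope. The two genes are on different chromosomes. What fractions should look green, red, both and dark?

Expect about half green, half dark and almost none red. Mendel gives four equal genotypes, but a supposedly constitutive PGK reporter can stay dim until the embryo strongly transcribes its host gene. That means around the 8-cell stage for Pou5f1, but the blastocyst stage for Sox2.

For each locus separately, multiply transmission probability by the fraction of carriers detectable. Green gives roughly 0.5 × 1, and red roughly 0.5 × 0. Look for four classes near embryonic day 4.5. The evidence covers only two loci, so confirm your calls by genotyping.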